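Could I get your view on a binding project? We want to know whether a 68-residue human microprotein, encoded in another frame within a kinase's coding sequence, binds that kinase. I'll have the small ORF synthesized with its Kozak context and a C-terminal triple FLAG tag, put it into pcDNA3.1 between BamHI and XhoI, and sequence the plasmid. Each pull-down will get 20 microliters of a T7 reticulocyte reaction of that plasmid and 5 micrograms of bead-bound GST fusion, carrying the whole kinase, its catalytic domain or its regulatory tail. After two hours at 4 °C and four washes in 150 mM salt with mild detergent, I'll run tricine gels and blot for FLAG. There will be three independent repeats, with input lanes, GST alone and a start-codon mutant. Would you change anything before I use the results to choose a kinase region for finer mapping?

Your quantities look workable. Five micrograms of fusion is roughly 50 to 150 picomoles, or a few tenths of a micromolar in a typical binding volume. Twenty microliters of lysate might supply a few nanograms of tagged microprotein, a fraction of a picomole, so bait is in large excess. Recovering even a few percent should be visible with triple FLAG. A weak, rapidly dissociating interaction could be lost over four washes, which would limit the meaning of a negative without undermining a positive.

Because the reading frames overlap, your insert also carries sequence for about 68 residues of the kinase, and an internal start could in principle produce a competing fragment. However, it would be out of frame with FLAG and probably hundreds of times scarcer than the bait. Any rabbit version of the kinase in the lysate is also likely to be heavily outnumbered. The start-codon mutant will show whether your band comes from the intended ORF.

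Globin runs close to your roughly 11 kDa product and may distort the input lanes, but the washes should remove nearly all of it from the pull-downs you are comparing. Equal bait masses will give perhaps two or three times more tail molecules than whole kinase molecules. That could shift band intensities modestly, but is unlikely to turn clear binding to one region into none, and GST alone, being smallest, provides a generous control for sticking to the tag or beads.

I would run it as planned. A region that reproducibly retains the microprotein above GST alone, with the whole kinase doing likewise, is a sound choice for finer mapping.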